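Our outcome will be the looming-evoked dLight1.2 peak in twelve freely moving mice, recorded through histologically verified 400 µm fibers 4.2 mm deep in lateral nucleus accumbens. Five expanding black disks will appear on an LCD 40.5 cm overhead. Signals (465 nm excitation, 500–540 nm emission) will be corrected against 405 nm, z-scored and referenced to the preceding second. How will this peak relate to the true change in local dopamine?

Let's follow the light and ask what each piece does besides its intended job. The LCD delivers the threat, but it also emits green light inside our 500–540 nm detection band, and that light changes exactly when the disk expands. A leak would survive averaging and might escape the 405 nm correction. To matter, though, its change would have to rival a transient of roughly a few percent of our fluorescence. We have a diffuse screen 40.5 cm away and a downward-facing tip beneath 4.2 mm of scattering, blood-containing tissue, so very little should get in. A black disk also removes light, which would give a dip in the raw trace. With an opaque sleeve over the connector, this is unlikely to create or hide our peak.

Next we have the 405 nm reference, which also excites the sensor and isn't exactly isosbestic for dLight. It can dip slightly when dopamine rises, so subtracting it may enlarge the peak a little. It also corrects imperfectly for hemoglobin absorption. The first effect mostly rescales a real response, while vascular changes develop over seconds and should contribute little to a prompt, subsecond peak.

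Finally, the sensor itself binds dopamine, so it could buffer the transient or saturate. Its half-maximal response is at roughly 0.8 µM, whereas sensory transients are roughly tens to hundreds of nanomolar, and it binds and releases quickly. We should get mild smoothing, with little clipping.

So we expect the peak to be a faithful relative measure of the local dopamine change, with the right direction, nearly the right timing and a size that grows with the true transient. It represents an average near the fiber tip, relative to the preceding second. Because z-scoring divides by each recording's variability, we can't read it as a concentration, and differences between mice will partly reflect signal quality.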